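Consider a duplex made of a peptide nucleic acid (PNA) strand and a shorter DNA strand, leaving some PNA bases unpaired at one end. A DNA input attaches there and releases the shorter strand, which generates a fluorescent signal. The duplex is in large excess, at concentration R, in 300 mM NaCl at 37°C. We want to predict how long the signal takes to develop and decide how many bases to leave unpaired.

Because R stays nearly constant, input I obeys dI/dt = −kRI. The signal follows 1 − exp(−kRt), reaching 90% at 2.3/(kR).

The constant k reflects how often binding ends in displacement. Breaking strong PNA–DNA pairs probably makes many attempts fail, so longer attachment helps. Whereas all-DNA rates plateau near six bases and 10⁶ M⁻¹s⁻¹, these keep rising through ten and only approach 10⁵ M⁻¹s⁻¹.

Therefore, leave ten bases unpaired. Substituting R = 50 nM gives eight minutes optimistically, or 26 minutes at threefold or so lower speed. These values rest on limited sequences, so time your own.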